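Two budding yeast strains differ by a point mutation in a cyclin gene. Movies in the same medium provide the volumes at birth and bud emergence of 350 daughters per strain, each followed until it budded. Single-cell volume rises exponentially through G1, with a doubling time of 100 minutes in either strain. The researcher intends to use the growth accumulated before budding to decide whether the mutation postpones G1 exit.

Exponential growth at rate μ for time T gives G = ln(V_exit/V_birth) = μT. For equally sized newborns, it follows that

G_mutant/G_control = (μ_mutant/μ_control) × (T_mutant/T_control).

When a mutant grows moderately slower, the first factor falls without T lengthening to compensate. G then mimics early exit or hides a delay, and T itself must be scored.

Here both rates equal ln(2)/100 per minute, making that factor one, so the intended comparison is valid. Compare median G within shared birth-size bins and average the differences. An excess in the mutant, beyond control replicate variation, means postponed budding.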